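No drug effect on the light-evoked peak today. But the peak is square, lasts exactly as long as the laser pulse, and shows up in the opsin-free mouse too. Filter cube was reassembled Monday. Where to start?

Start with the filter cube. That peak is almost certainly laser light reaching the detector, so today's result says nothing yet about the drug.

1. Check that the emission filter is present, fully seated and not swapped with the excitation filter.
2. Check the dichroic's position and orientation against the manufacturer's diagram.
3. Make sure any laser cleanup or notch filter went back in.

After each change, pulse the laser at your usual power with the fiber tip in a dark tube, then confirm a flat trace in the opsin-free mouse. If the peak persists, look for filter damage or add a notch filter for your laser wavelength.

Flag everything recorded since Monday. You may be able to salvage responses after laser offset if the detector didn't saturate, but repeat the drug comparison.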